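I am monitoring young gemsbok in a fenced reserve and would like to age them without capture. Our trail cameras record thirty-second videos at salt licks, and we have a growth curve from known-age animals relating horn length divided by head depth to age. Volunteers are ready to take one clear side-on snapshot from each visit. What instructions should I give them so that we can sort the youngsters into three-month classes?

A straight horn appears at its true length multiplied by the cosine of its tilt out of the image plane. A youngster cocking its head can therefore lose apparent horn length while still looking side-on. Unless head depth shrinks equally, the ratio changes, and a shortened horn reads as a younger animal.

Tell volunteers to watch the entire visit before choosing, even if the opening view seems excellent. They should step back and forth through head movements, select the frame with the horn nearest to perpendicular to the sightline and the head landmarks undistorted, and measure both dimensions there. Simply taking the largest ratio is unsafe, because a foreshortened head inflates it.

I cannot say how large the effect is in gemsbok. Have a subset scored on both the first acceptable snapshot and the chosen frame. For each initial class, calculate how many change and the mean signed shift, with a bootstrap interval. Widen any three-month classes that are unstable. For visits offering just one view, report broad ages and mention the likely underestimate.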